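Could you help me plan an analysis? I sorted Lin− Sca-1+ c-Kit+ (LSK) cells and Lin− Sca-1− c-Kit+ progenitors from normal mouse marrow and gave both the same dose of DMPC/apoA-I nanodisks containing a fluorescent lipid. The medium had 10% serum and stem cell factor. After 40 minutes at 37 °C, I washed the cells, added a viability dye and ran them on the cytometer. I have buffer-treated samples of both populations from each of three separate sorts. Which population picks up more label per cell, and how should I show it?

Compare the background-subtracted fluorescence of the two populations directly. The samples you have are enough for that.

These disks need extra care when they stay with LSK cells for days. Even without cargo, they can raise total and LSK cell numbers, and the added divisions can dilute a label and change which cells occupy a gate. Such cultures need both buffer and empty-disk wells to measure the carrier's effect on growth. Your exposure lasted 40 minutes, which is far too short for extra divisions to matter, so the ordinary analysis applies.

1. Confirm that samples from the same sort were acquired with the same detector settings, and that the brightest cells are on scale.
2. Exclude debris, doublets and dead cells. Compensate for any spillover between the sorting antibodies, the viability dye and the lipid label.
3. Record the median label fluorescence of each sample. Inspect the histograms too, and if one has two peaks, report the fraction of cells and the median for each peak.
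4. Calculate net signal as the median of the disk-treated sample minus the median of the same population in buffer. Each population needs its own background because autofluorescence can differ.
5. Within each sort, divide the net LSK signal by the net progenitor signal. A ratio above one means that a typical LSK cell acquired more label.
6. Plot the three pairs of values and summarize the ratios with their geometric mean and confidence interval. Treat the sort as the replicate, and bear in mind that three sorts may leave a small difference unresolved.

Describe the result as cell-associated fluorescent lipid at 40 minutes, since ordinary flow cytometry counts both surface-bound and internalized label. You do not need a growth experiment or a correction for division to make that comparison.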